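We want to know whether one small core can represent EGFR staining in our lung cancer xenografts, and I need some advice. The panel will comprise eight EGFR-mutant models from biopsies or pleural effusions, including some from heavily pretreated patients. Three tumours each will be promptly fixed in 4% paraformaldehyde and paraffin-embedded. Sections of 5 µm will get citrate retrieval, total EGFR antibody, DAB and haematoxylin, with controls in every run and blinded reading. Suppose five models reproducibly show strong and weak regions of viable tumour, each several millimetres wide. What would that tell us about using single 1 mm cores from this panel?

A tumour cell in this panel has survived any treatment its donor received, adapted to a mouse, and spent weeks dividing with its own local supply of oxygen and ligands. That history could produce patches of EGFR expression that an untreated human tumour would lack. However, the question concerns these xenografts. Whatever caused a patch, a core taken from it will miss the rest of the tumour, so this concern limits only extrapolation to patients.

At excision the cell loses its blood supply and waits for fixative, briefly at the surface and perhaps for hours at the centre. Uneven fixation could therefore alter staining. To explain the result, it would have to turn strong staining into weak across millimetres of viable tissue, repeatedly, in five models. Total EGFR is much more stable over that wait than its phosphorylation, and the tumours are fixed promptly, so this is unlikely unless the pattern consistently follows depth from the surface. The stained cell should largely reflect its state in the mouse.

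A 1 mm core is smaller than regions several millimetres wide, so it will often fall wholly within one and read strong or weak according to placement. A single core therefore cannot be relied on to represent whole-tumour EGFR staining in those five models, and should not be the standard for this panel. Whole sections or several widely spaced cores are appropriate, with the number chosen by placing virtual cores on the existing slides. One core may suffice in the other three models if their sections prove uniform.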